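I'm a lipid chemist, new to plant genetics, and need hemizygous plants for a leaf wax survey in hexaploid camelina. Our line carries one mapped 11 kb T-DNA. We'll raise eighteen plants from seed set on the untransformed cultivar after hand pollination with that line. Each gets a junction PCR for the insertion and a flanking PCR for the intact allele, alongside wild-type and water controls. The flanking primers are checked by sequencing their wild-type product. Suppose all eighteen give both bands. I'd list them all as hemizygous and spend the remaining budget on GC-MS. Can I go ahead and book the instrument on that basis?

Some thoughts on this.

My first concern in a hexaploid is that the flanking primers might amplify a related site in another subgenome. That would give an intact-allele band even in a plant homozygous for the insertion. Sequencing the product reduces that risk, but the direction of the cross matters more here. The seed formed on the untransformed cultivar, so each egg supplied a chromosome without the T-DNA. The pollen could supply at most one copy at the mapped locus, so ordinary inheritance cannot produce a homozygote.

Next I consider what the mother plant does during the cross. Camelina readily pollinates itself, and its own pollen could beat the applied pollen. Those offspring would lack the junction band, though, as would any receiving a noncarrier pollen grain from a hemizygous father. With all eighteen positive, both possibilities are excluded. Maternal tissue cannot supply a false junction band either, because it carries no insertion.

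Could the junction signal come from something other than inheritance? Lingering Agrobacterium would not contain the junction between T-DNA and plant DNA, and residual pollen is not a credible source in leaves of the next generation. General PCR contamination should show in the wild-type and water controls. Failure to amplify across 11 kb is expected in a routine reaction and is why the separate junction assay is there.

Provided those controls behave as expected, I am very confident in the assignment, because the pedigree establishes the intact maternal allele and the junction band establishes the paternal insertion. Yes, list all eighteen as hemizygous and book the GC-MS.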